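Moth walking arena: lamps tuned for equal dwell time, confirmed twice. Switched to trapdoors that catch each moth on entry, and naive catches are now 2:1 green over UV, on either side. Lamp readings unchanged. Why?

Most likely your lamps were balanced for dwell time but never for first entry. Dwell time combines how often moths enter with how long they stay, so tuning for it tends to dim whichever light holds them longer. Green could then draw twice the entries while UV holds them twice as long. Trapdoors count only the first arrival.

1. Rescore your old recordings for first entries, or run naive moths with the doors fixed shut. A 2:1 green bias confirms this explanation.
2. If those entries are even, suspect the traps. Their material may reflect UV and green differently, so measure from the moth's viewpoint.

If catches are your outcome, dim green stepwise with the traps installed until naive catches are even, then confirm with fresh moths, swapping sides. Retune if you return to dwell time, which will probably then favour UV. Alternatively, keep the lamps and test against the 2:1 baseline.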